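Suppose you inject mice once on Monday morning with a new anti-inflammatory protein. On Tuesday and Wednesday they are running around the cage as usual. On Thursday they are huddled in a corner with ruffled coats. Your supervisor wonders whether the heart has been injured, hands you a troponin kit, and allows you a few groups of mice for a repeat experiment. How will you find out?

Troponin rises while heart cells leak, then clears. Tuesday's lively mouse can have plenty, while Thursday's sick mouse reads normal with its heart still damaged. So bleed at about 24 and 48 hours, alongside vehicle controls, and add 6–8 hours if you can. Why both days? Labs get mixed results, with troponin either dropping after 36 hours or still up at 48. Don't expect routine histology to save you, because injured hearts can look ordinary. And since your protein may behave differently, check these times with your own time course.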